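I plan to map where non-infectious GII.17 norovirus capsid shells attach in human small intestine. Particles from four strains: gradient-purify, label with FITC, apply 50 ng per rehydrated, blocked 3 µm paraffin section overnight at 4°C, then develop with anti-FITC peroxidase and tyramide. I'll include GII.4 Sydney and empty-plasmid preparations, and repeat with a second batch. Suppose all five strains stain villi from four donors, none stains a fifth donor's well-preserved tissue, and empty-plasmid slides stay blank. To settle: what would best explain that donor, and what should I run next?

Norovirus capsids attach through their protruding domains to histo-blood group antigens. On villus epithelium, the H, Lewis b, A and B structures depend on the α1,2-fucose added by FUT2. Roughly one in five people of European ancestry lacks a working copy of that gene.

FITC couples to lysines, so could it have blocked the binding sites or made the particles sticky? Every donor receives the same labelled material. Ruined sites would fail on all five tissues, and general stickiness should stain the fifth too. Labelling might shift intensity between strains, but it would hardly make five different capsids, including GII.4 Sydney, spare the same person. The blank empty-plasmid slides also argue against signal from contaminants or the detection system.

The fifth donor is therefore most likely a non-secretor, with these GII.17 strains needing secretor-dependent glycans to attach.

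Next, I will stain adjacent sections from all five donors with UEA-I lectin and antibodies to Lewis a, Lewis b, A and B. The four binders should show secretor antigens on their villi. The fifth should lack them, showing Lewis a instead if FUT3 is active. I will confirm by sequencing FUT2, looking for two inactive or weak alleles, such as G428A or A385T. Finally, I will pretreat positive sections with α1,2-fucosidase, ideally from a group O donor, where reduced binding would tie attachment directly to that fucose.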